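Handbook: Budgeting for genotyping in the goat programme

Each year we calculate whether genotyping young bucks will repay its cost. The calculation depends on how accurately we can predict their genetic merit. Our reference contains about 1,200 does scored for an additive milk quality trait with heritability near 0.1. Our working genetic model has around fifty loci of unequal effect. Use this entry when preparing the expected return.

1. Include a tuned random forest alongside GBLUP, which alone may understate achievable accuracy. With about 50 additive QTL, trees can win by targeting large loci. Small references and low heritability favour this.
2. Simulate our herd with 50, 100 and 5,000 QTL, because forests deteriorate as loci multiply while GBLUP barely changes.
3. Tune separately, then compare next-generation correlations with true breeding values across 20 shared replicates, since pairing reveals modest margins.
4. Budget with the forest's accuracy only if its lead clearly exceeds its standard error, because published support is narrow.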